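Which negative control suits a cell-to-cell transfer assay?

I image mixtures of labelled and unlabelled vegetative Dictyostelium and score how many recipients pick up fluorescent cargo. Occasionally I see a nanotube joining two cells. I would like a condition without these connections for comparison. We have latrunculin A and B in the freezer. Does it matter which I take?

The organism matters here. Dictyostelium still forms tubes in 5 µM latrunculin A, and 10 µM latrunculin B raises their number about 25-fold, perhaps supported by microtubules. Choose 50 µM cytochalasin D, applied for 20–60 minutes in HL5 at 22 °C and left on during live imaging. Evidence is sparse, so compare vehicle, cytochalasin D, latrunculin B and both together at equal DMSO. Latrunculin alone should give plenty of tubes, and both cytochalasin conditions essentially none. Only then subtract the cytochalasin value from vehicle, calling the difference cytochalasin-sensitive transfer.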